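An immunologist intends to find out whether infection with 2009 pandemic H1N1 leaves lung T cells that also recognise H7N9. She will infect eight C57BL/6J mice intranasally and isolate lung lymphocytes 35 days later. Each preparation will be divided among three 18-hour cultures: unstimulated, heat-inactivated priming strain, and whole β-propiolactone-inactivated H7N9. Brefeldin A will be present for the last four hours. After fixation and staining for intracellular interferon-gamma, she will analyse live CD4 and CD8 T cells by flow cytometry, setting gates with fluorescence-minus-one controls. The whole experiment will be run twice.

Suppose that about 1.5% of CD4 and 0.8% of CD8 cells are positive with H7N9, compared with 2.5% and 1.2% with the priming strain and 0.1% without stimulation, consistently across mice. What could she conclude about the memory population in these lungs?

Let's start with what intracellular cytokine staining usually relies on. In its standard form, short peptides load directly onto MHC for a few hours and carry little innate stimulus, so interferon-gamma reports receptor recognition. Whole virions differ in two ways: they need processing, and they contain RNA that can alert innate cells.

Do we have the means to process them? A lung preparation ordinarily retains some dendritic cells, macrophages and B cells, and fourteen hours before brefeldin A allows time for presentation. Loading class I from inactivated virus is less efficient, and heat and β-propiolactone affect viral entry differently. That can lower the counts and skew the comparison between viruses, but it cannot create responders.

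Could innate stimulation create them? Memory T cells can make interferon-gamma without antigen, chiefly when given IL-12 and IL-18 together, and the unstimulated well doesn't control for that. To overturn our reading, though, this would have to explain nearly all of an eightfold to fifteenfold rise. Non-replicating virus in a lymphocyte-enriched culture from recovered lungs is a fairly weak source of those cytokines. We would also expect bystander activation to favour CD8 cells, whereas the CD4 response is larger here, as suits presentation of exogenous protein. Meanwhile, the two viruses share much of their nucleoprotein, matrix and polymerase sequence, so we have good reason to expect real recognition. An unrelated, similarly prepared virus would measure any bystander share, which is probably small.

So she can reasonably conclude that pandemic H1N1 infection leaves CD4 and CD8 memory cells in the lung that cross-react with H7N9, most likely through conserved internal proteins. After subtracting background, we get about 1.4% of CD4 and 0.7% of CD8 cells, roughly 60% of the priming-strain responses. That ratio is only approximate given the different inactivation methods, and the experiment does not establish tissue residence or protection.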